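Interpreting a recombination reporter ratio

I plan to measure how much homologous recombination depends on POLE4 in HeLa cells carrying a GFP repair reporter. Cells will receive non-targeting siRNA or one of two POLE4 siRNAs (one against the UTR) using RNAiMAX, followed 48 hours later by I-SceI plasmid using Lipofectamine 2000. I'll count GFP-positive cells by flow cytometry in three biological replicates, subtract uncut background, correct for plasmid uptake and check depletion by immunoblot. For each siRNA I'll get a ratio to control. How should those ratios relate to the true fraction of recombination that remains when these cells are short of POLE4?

Let's start with what each ratio contains. Subtracting uncut background removes cells that were already green, and correcting for uptake accounts for unequal delivery of I-SceI. We are left with successful gene conversion per transfected cell, relative to control.

Could off-target silencing distort that? Recombination needs many proteins, and an siRNA that happens to lower RAD51 could cut the signal substantially. That is a real possibility for any single sequence. But to mislead us here, two siRNAs with different seeds would have to produce similar false effects, which is much less likely. Disagreement despite similar depletion would warn us, and the UTR siRNA lets us test for rescue with the POLE4 coding sequence.

We should also consider the cell cycle, since POLE4 belongs to polymerase epsilon and recombination operates mainly in S and G2. To halve the signal by this route alone, we would need roughly to halve the S/G2 population. That seems unlikely after transient depletion of a nonessential accessory subunit, and a DNA-content profile would reveal it.

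So we should expect the ratios to approximate the fraction of recombination remaining at this reporter, with no further correction. If both siRNAs deplete well and give about 0.6, we read that as about 60% remaining, with rescue confirming the attribution. If both give about 1, recombination depends little on POLE4 at that level of depletion. We report each ratio beside its immunoblot, because it describes cells short of POLE4, and complete loss could have a larger effect.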